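Dear student,

Can a filament be covered in protein and still score as poorly coated? Electron microscopists often judge motor binding to microtubules by a diffraction signal arising from the motors' regular spacing. Motors that hold on but wobble give little signal, although averaged images show that they are there. The measure requires order on top of binding, and any measure with an added condition can overlook the real thing. Now to your plan.

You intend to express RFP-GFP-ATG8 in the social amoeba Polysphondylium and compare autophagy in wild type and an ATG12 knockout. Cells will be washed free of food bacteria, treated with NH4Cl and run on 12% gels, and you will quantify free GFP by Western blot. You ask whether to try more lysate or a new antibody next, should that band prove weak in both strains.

Before either, consider what your signal requires beyond the process you care about. If an additional step rarely happens, even vigorous activity leaves little trace. Here, digestion of ATG8 is the binding, and cutting the fluorophores apart is the orderly spacing. Cells that did only the first would seem to lack autophagy, and the knockout would appear to change nothing.

In NH4Cl-treated Dictyostelium, the product of autophagy can indeed be joined RFP-GFP, about 54 kDa, without detectable free GFP. For your amoeba that is only a suspicion, so find out. Keep 20–100 kDa on the membrane, run both strains with and without treatment, and probe for GFP and RFP. Look below the roughly 70 kDa reporter for a band that carries both tags and weakens in the knockout. If you find it, score it as a fraction of itself plus full-length reporter. Include free GFP only if it appears and also depends on autophagy.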